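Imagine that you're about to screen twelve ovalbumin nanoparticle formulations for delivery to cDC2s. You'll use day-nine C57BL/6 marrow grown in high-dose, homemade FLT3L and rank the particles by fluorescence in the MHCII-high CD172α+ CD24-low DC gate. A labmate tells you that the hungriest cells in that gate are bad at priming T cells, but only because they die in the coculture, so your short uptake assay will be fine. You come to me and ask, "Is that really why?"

It might be part of the reason, but it isn't settled. Those cells do survive poorly with T cells, and they do prime poorly. That doesn't tell us that keeping them alive would make them good at priming.

Now, look at what your screen measures. The hungry cells are CD115+ CX3CR1+ precursors of the DC lineage, and they can fill about half of your gate. They're alive during your uptake assay, and they take up more protein and more beads than cDC2s do. So a formulation could win your screen by loading precursors. High MHCII won't exclude them, and neither will Zbtb46.

What do you do? Add CD115 and CX3CR1 to the panel, with fluorescence-minus-one controls, and look at an unstimulated culture to see how many you have. Then read particle fluorescence separately in double-positive and double-negative cells. Record their frequencies for every formulation, especially any carrying CpG, since eighteen hours with CpG sharply shrinks the double-positive population. Add CD83 if you want mature and immature cDC2s scored separately. Then rank your twelve formulations by uptake in CD115− CX3CR1− cells, and sort that fraction for the priming follow-up.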